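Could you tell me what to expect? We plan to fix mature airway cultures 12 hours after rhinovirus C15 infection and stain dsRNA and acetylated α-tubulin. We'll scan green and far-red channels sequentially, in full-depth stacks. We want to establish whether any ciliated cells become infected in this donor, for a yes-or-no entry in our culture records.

Bleed-through is the obvious concern, but sequential scanning of such well-separated dyes takes care of it.

You are, however, recognising cells by a structure that their treatment can damage. That misleads when the answer depends on the cells that have lost it. By 12 hours, this virus can disperse apical tubulin in cells that keep the ciliated-lineage factor FOXJ1, so tuft counts understate the ciliated share. Labs disagree about this, and anyone reporting a percentage should check it, assigning identity by FOXJ1 and scoring cilia separately.

Your entry only needs some convincing examples. Losing tufts can hide examples but cannot create false ones, and some infected cells keep theirs. Provided the infection takes, expect a yes. Use your stain as planned, confirm in side views that tuft and dsRNA belong to the same cell, and record the result.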